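When you measure lethargus sleep in *C. elegans*, the stock-center *ceh-17(np1)* strain, IB16, hides a quiescence deficit. The usual approach is to compare its total quiescence with N2 and take a normal result to mean that *ceh-17*, and probably the ALA neuron, is dispensable. But outcrossed *ceh-17(np1)* worms are less quiescent during lethargus than wild type, with shorter sleep bouts and longer motion bouts. The stock's totals mislead because its genetic background suppresses the reduction in quiescence.

IB16 also carries the nonsense allele *fln-2(ot611)*, so genotype your strains. Whether this allele or another variant does the masking isn't established, so a clean *fln-2* result does not clear a strain. Outcrossing reveals the deficit without requiring you to know which variant is responsible.

Measure the relationship between bouts as well as total quiescence. Wild-type worms sleep longer after longer motion bouts, a sign of sleep homeostasis. Neither IB16 nor the outcrossed mutant shows detectable lengthening, so this analysis flags a defect in both backgrounds, whereas totals do so only after outcrossing. It needs no separate assay, while outcrossing takes several generations, so work in this order.

1. Genotype the mutant and its control for *fln-2(ot611)* by allele-specific PCR.
2. Score your lethargus recordings. At one frame every 2 seconds, count a worm as quiescent when movement between frames is below 1% of body size. Treat quiescent runs longer than 6 seconds as sleep bouts and the rest as motion bouts.
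3. Pair each sleep bout with the preceding motion bout. Test whether sleep lasts longer after longer motion bouts, and whether that relationship differs from wild type.
4. If the mutant carries *ot611*, or the relationship is flat despite normal totals, backcross to a wild type that lacks the allele, keeping *np1* and removing *ot611*. Compare wild type, the stock and the outcrossed line side by side.

The masking holds for IB16 during undisturbed lethargus in artificial dirt chambers at 20°C. Whether it extends to stress-induced sleep, rebound after forced waking, other arenas or other *ceh-17* alleles isn't established, so check the background there too. Total quiescence remains a useful readout in the outcrossed mutant.

If your mutant is already outcrossed to its control and both lack *ot611*, proceed with the usual comparison. Otherwise, outcross before concluding that *ceh-17* is dispensable for sleep.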